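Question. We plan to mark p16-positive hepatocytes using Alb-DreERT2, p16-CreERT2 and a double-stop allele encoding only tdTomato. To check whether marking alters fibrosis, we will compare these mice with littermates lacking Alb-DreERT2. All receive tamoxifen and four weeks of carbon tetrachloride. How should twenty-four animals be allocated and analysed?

Model answer. The p16 knock-in might affect scarring, but both groups carry it.

More interestingly, one group has a whole lineage behind a single barrier, and barriers seldom give true zeros. People told to stop aiming in reaching experiments probably still aim slightly, inflating estimates of unconscious learning. Such remainders matter when something magnifies them. In ablation experiments, probable leakage of diphtheria toxin receptor lets repeated toxin injure the lineage, so controls should retain the broad driver.

This allele, however, makes only a fluorescent protein, and nothing is administered to kill cells expressing it. That route to injury is absent, and the proposed control stands. Allocate twelve mice per genotype, balance litters and sexes, score collagen blind, and report the difference with its confidence interval, treating each mouse as one replicate.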